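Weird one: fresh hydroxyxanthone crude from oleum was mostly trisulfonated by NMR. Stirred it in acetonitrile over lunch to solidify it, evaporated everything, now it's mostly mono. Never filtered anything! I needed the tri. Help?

My best bet is that it desulfonated over lunch. Sulfonation is reversible on such an electron-rich ring, and your crude probably still held sulfuric acid and moisture. This needn't take heat: crude di- and trisulfonated emodin, a similar hydroxyl-rich system, revert to one monosulfonic acid within a few hours in acetonitrile/hexane at room temperature. Your xanthone may differ, so check.

First, dissolve a well-mixed sample completely in D2O with enough bicarbonate to neutralize it, and rerun the NMR. If the tri reappears, you had sampled a mono-rich portion or left the tri undissolved. Also recheck the original spectrum: three ring sulfonations should remove three aromatic protons. If fewer were missing, your tri may have included easily hydrolyzed O-sulfates, and you'll need longer or warmer sulfonation.

If it really is mono now, you can resubject it. Remove all the acetonitrile first, since it can react violently with oleum, and try a small portion under your original conditions.

This time, skip the acetonitrile stir and don't let the acidic crude stand, even at room temperature. Add the mixture slowly to plenty of ice and promptly neutralize to pH 6 to 7, keeping it below about 10 °C. Calcium carbonate lets you filter off most of the sulfate. Wash the cake well with water, pass the filtrate through sodium-form cation exchange resin, and freeze-dry. The sodium salt should be much more robust, but confirm by NMR straight away and a few hours later. If you need the free acid, generate it cold by ion exchange just before use.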